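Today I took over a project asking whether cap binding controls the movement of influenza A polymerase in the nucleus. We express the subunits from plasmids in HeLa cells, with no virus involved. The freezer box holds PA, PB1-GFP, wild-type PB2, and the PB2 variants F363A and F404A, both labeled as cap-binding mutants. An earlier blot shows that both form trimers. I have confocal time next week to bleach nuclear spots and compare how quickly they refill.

That blot does not tell me whether either mutant is suitable. F363A assembles but loses most of its RNA polymerase II (Pol II) association, so its roughly fourfold faster movement cannot be assigned to cap binding. F404A keeps Pol II and normal mobility, but labs disagree on whether it lacks cap-dependent activity. I need to check both properties in our cells.

1. I will measure cap binding directly and test cap-dependent transcription against wild type. A reporter alone is too indirect. If F404A remains active, H357A/E361A is an alternative, although its Pol II binding and mobility are untested. Ideally I will validate two independent mutants.

2. I will purify complexes through tagged PB1 and blot for PA, PB2 and endogenous serine-5-phosphorylated Pol II, comparing Pol II per recovered complex across replicates. Using its isolated C-terminal domain could miss contacts. Only mutants that preserve this association can answer my question.

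3. I will image wild-type and mutant trimers, with PB1-GFP plus PA alone as the fast reference.

4. I will bleach about 1.4 µm² and record every 0.4 seconds for roughly 30 seconds, covering about 30 cells per condition over three transfections.

5. I will compute (spot − background)/(reference − background), with an unbleached region as the reference, and divide by the prebleach mean. Apparent diffusion is about 0.22w²/t½ for a uniform circle of radius w and half-recovery time t½. Plotting each cell will help reveal fast ones that may lack PB2.

If a verified binding-dead mutant moves normally, cap binding is probably not a major determinant of mobility, though I could miss changes in a small active pool. Without verification, normal movement excludes nothing. If verified mutants disagree, I will suspect an extra defect in the one that changed, without assuming that Pol II loss explains its whole effect.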